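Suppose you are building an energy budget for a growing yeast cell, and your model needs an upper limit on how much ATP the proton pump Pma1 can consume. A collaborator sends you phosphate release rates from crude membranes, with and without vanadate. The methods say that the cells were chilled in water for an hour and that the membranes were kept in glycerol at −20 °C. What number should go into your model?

Data like these arise because making membranes is a long job, and people pause where it is convenient. The cells wait in water, and the membranes wait in the freezer. But yeast without glucose turns its pump down by something like eighty percent. Frozen storage costs about half, glycerol notwithstanding. Do both, and Pma1 can vanish into the noise.

Why does nobody notice? Vanadate inhibits other ATPases too, and that background, which oligomycin also blocks, can supply the entire apparent signal. Your model would then give the pump a tiny capacity borrowed from different enzymes.

So ask for unstarved cells, with membranes made and assayed on one day. Ask for parallel wells without inhibitor, with 400 micromolar vanadate and with 40 micromolar oligomycin. Take what vanadate removes and subtract what oligomycin removes, assuming no transporter is oligomycin-resistant. Build from that number, allowing for membrane recovery and assay pH.

Those percentages come from limited evidence, so don't use them to scale up the old rates. Your collaborator can check storage losses by freezing half a preparation.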